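# Pilocarpine alone may not keep mouse pupils small in darkness under systemic scopolamine

For video eye tracking of mice in darkness, people usually rely on topical pilocarpine to keep the pupil small enough to track. When the mice also receive systemic scopolamine, pilocarpine alone fails to prevent excessive dilation, although the evidence for this is anecdotal.

Waiting for the scopolamine to wear off is impractical. In room light, an injection of 0.3 μg/g dilates the pupil within about five to seven minutes, and the dilation lasts at least 90 minutes.

Scopolamine blocks the iris muscarinic receptors that pilocarpine needs, whereas drugs that reduce adrenergic dilation bypass that block. This may explain the failure, or the usual pilocarpine dose or timing may simply be inadequate.

By default, add topical brimonidine 0.2%/timolol 0.5% (Combigan) to the pilocarpine. The combination allows tracking in darkness in adult mice given saline or 0.3 μg/g scopolamine. Whether it does so with other doses, antagonists or species isn't established. You can tell it is working if the pupil stays small and you lose few frames through the end of the session.

Start by giving the same drops to every group, including saline controls, so that eye treatment does not differ between conditions. This matters because scopolamine changes the eye movements you are measuring. With matched drops, it lowers angular vestibulo-ocular reflex gain by roughly half between 0.2 and 1 Hz. Whether the drops themselves alter gain isn't established, so compare a few saline controls on the combination and on pilocarpine alone. Use separate days and balance the order, because retesting within a session itself lowers gain by about a tenth.

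The best volumes and timing aren't established either, so pilot your schedule in a few scopolamine-treated mice. Log pupil diameter and lost frames in darkness for a full session, and monitor alertness and body temperature, since eye drops can be absorbed systemically. Begin with your usual pilocarpine dose plus the smallest volume of brimonidine/timolol that covers the eye. On a separate day, give the same mice scopolamine with only pilocarpine drops for comparison.

If no group receives a muscarinic antagonist, or if pilocarpine alone tracks well throughout your scopolamine pilot, keep pilocarpine alone for every group. If the combination lowers control gain, alertness or temperature, adjust the dose and repeat the pilot. Otherwise, use pilocarpine plus brimonidine/timolol in every group.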